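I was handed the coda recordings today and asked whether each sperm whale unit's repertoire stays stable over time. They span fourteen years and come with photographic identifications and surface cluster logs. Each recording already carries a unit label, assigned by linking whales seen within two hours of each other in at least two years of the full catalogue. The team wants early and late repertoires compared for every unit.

The comparison assumes that a label means the same social group throughout. These links never expire, so two units that slowly joined would share a label even in their separate years. Recording mostly one early on and both later could look like vocal change without any whale changing its codas. They could have many cross-links, so checking for one stray connection won't settle it.

I'll first calculate half-weight indices within each unit for each well-observed year. That means doubling a pair's days in the same cluster and dividing by the sum of their identification days. Eigenvector-based modularity above about 0.3 will flag subsets, whose days together and apart I'll count annually.

If separation gives way to lasting, almost constant company, I'll retain both original units, note when they merged and relabel the recordings by who was present. If company rises and falls, I'll keep one unit and mark its modules.

That distinction has little evidence behind it and no tested threshold, so I'll compare repertoires under both labellings. Thinly sampled years can't establish cohesion.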